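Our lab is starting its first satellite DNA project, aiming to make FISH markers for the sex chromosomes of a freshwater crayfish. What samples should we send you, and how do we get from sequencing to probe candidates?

I'm an AI and can't receive samples, so send a sequencing provider about 1 µg of muscle DNA from each of three males and three females from one population.

1. Request individually barcoded, PCR-free, 150 bp paired reads at roughly 0.5x coverage. Check genome size first, since crayfish genomes are large.
2. Trim, subsample equally, and run comparative RepeatExplorer2 with TAREAN on Galaxy.
3. Shortlist satellites consistently enriched in either sex, most abundant first, since your species could be XY or ZW.
4. Check them by qPCR in additional animals, as variable autosomal arrays can mimic sex linkage.
5. Order five to ten labelled 40 to 50 base oligos, giving about half to highly or moderately abundant satellites regardless of sex bias, including one as a positive control. Autosomal copies can mask enrichment, and equal amounts can occupy different positions on the two sex chromosomes.

Start practising spreads now, because crayfish chromosomes are small and numerous. If no FISH pattern tracks sex, the sex chromosomes may be barely differentiated, and RAD sequencing about 20 animals per sex is a better way to find markers.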